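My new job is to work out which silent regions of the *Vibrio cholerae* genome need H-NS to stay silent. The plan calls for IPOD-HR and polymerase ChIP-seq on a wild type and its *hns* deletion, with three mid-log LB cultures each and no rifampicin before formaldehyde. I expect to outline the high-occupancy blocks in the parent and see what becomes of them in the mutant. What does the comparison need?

Everything depends on my starting list, because I cannot see a region wake up if I never outlined it. High-occupancy blocks are too narrow a start. There is a *V. cholerae* strain in which, under these conditions, some long silent stretches come out depleted against input. They tend to be AT-rich, include acquired DNA and often coincide with H-NS binding. If our parent behaves that way, I would be discarding some of my best candidates.

First, then, I will outline extended negative domains as well as positive ones in the wild type, and store them in two files.

Second, I will vet the negatives, working outward from the silenced islands we already know. For all three cultures I want the signal before polymerase subtraction, drawn next to input depth and polymerase ChIP. A region stays if it is consistently below zero, well represented in input and poor in polymerase. That earns it candidate status only. For the others, the negative score gives me no grounds to claim binding.

Third, I will test each file's AT content against the genome left over when both are removed. I will shuffle positions 1,000 times, holding number and lengths fixed and keeping clear of the other class. This tells me whether our negative class is the AT-rich one too.

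Fourth, I will carry the wild-type boundaries over to the mutant and measure polymerase inside them, adding H-NS ChIP-seq if I can obtain it. Redrawing the boundaries would mean comparing different DNA. I must look at domains one at a time, since losing *hns* raises polymerase in a subset of each class and leaves the typical domain as it was. A class median could hide the responders, and sign will not pick them out.

My table will have one row per wild-type domain of either sign, ranked by polymerase gain in the mutant.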